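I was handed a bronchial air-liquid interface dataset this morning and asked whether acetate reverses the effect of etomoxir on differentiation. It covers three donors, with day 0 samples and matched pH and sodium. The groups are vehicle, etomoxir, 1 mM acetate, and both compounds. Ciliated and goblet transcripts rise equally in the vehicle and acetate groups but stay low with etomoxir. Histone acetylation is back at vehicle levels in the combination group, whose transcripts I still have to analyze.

The acetate-only cultures differentiated as well as vehicle, which settles my main concern. At 5 mM, acetate or citrate can stop airway differentiation even with pH corrected, perhaps by restraining fatty acid oxidation. A rescue can then fail despite delivering acetyl-CoA.

Had I seen suppression, I would have titrated down before measuring metabolites and separately blocked SLC25A1 or ATP citrate lyase to look for lost ciliation. I would have wanted confirmed depletion and a try with knockdown or BMS-303141 before believing a null. Labs get mixed results here, so anyone repeating this should check their own cultures.

Our dose is harmless in these donors, and the histone data indicate that it reaches the pool I care about. I can do the usual analysis.

For each marker, I will take mean log expression and compute (combination − etomoxir)/(vehicle − etomoxir), showing the donors individually too. A value near one supports a shortage. A value convincingly near zero means that refilling the cytosolic pool is insufficient, and I will report it that way.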